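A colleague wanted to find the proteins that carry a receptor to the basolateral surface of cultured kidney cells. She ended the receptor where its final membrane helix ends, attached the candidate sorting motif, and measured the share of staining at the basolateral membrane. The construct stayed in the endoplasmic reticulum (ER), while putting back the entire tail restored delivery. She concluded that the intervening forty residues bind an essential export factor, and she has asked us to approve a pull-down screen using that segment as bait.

The screen should wait, because the choice of bait rests on an ambiguous rescue. Restoring the tail also restored any lysine or arginine just beyond the helix. Such residues help anchor its cytoplasmic end, and without them a receptor can remain in the ER despite a working motif. She could be hunting for a partner that does not exist.

She should first check whether her cut removed a basic residue. If it did, she should compare the bare truncation with versions carrying the motif, that residue, and the two together. A neutral residue in the same position, followed by the motif, will separate charge from spacing. Any tag should be small and on the opposite terminus, since a fluorescent protein at the cut could hide retention.

If only the combination leaves the ER, the forty residues are not all required for exit, and the bait needs rethinking. Rescue may be partial, and the precedent is a single receptor. If retention persists, she can restore larger tail elements separately to choose her bait.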